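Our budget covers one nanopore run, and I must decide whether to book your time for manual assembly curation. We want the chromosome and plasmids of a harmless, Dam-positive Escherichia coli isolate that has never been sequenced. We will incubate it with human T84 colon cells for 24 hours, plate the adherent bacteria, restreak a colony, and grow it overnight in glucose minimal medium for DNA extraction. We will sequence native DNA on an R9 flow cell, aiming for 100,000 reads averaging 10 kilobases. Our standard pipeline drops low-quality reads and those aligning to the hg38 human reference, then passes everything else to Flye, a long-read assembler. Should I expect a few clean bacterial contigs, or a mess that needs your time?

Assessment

Human DNA from the T84 cells will certainly accompany the adherent bacteria onto the first plate. It cannot replicate there, though, and picking a colony, restreaking and growing overnight dilute it to essentially nothing while the bacteria multiply into the billions. Those steps also make the culture clonal, so variants arising during the incubation should not give us a mixed assembly. Natural plasmids are generally stable over so few passages.

At sequencing, 100,000 reads of 10 kilobases give one gigabase, or about 200-fold coverage of a five-megabase genome. Losing half to low yield and quality filtering would still leave plenty, and many reads will span the five-kilobase ribosomal operons and shorter insertion sequences. Dam methylation at its target sites disturbs the R9 signal, but these occur only about once every 250 bases. The resulting errors can affect individual consensus bases without breaking overlaps thousands of bases long.

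Next comes the human filter, which would create gaps if it consistently removed bacterial reads from particular loci. Even conserved genes, such as those for ribosomal RNA, are generally too divergent between E. coli and humans to produce convincing long-read alignments. Occasional chance matches would barely dent our coverage, so the filter should have almost nothing to remove.

That leaves molecules that never reach the assembly. Large plasmids should behave like the chromosome, but circles of a few kilobases can be lost during size selection or stay unbroken, offering no ends for adapter ligation. If the isolate has any, the risk is a missing small contig, which manual curation could not restore without reads.

We should expect a few clean bacterial contigs, very likely one circular chromosome plus any plasmids, and there is no need to book curation. Before the single run, it is worth checking a plasmid miniprep on a gel, so that we can choose a transposase-based library without size selection if small plasmids appear.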